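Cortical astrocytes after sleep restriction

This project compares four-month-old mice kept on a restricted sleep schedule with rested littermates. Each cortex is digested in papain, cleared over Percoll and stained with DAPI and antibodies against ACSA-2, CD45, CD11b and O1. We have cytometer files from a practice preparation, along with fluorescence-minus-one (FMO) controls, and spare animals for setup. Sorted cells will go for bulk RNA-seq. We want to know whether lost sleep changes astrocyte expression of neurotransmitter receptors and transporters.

Collect only the ACSA-2-high population. A gate starting at the FMO boundary also admits intermediate events, which carry both neuronal and endothelial RNA. In this project, a neuronal receptor transcript could then be mistaken for an astrocyte response.

1. Select DAPI-negative singlets lacking CD45, CD11b and O1. Myeloid Fc receptors can bind the antibody and oligodendrocytes stain weakly, so these exclusions matter. However, none targets neuronal or vascular material. Although few adult neurons survive digestion, fragments without nuclei can pass as live singlets.

2. Draw separate high and intermediate ACSA-2 gates, and view each on forward versus side scatter. Their profiles differ, which helps you place the boundary where fluorescence alone is ambiguous.

3. From a spare animal, save unsorted suspension, a high-only sort and a high-plus-intermediate sort. Run qPCR for Aldh1l1, Snap25, Syt1 and Pecam1, and raise the boundary if neuronal or endothelial markers remain poorly depleted. This pilot is needed because support for the gate comes from a limited marker comparison in whole brain, and cortex may differ.

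4. Sort high events from both groups by identical criteria, so that gating does not create a group difference. Check that sleep restriction has not shifted the staining, since a strict gate can lose dim astrocytes.

5. Inspect the libraries in log2 transcripts per million, which accounts for gene length. Aldh1l1, Slc1a2 and Aqp4 should be abundant. Look for very low neuronal (Snap25, Syt1, Tubb3, Dcx, Reln) and endothelial (Pecam1, Tie1) signal, which is achievable without CD31 exclusion. Screen Mog, Pdgfra and Pdgfrb for oligodendrocytes, their precursors and pericytes.

6. For any sample already collected broadly, divide intermediate events by all collected events. If that fraction follows contaminant markers or sleep group, validate neuronal and vascular hits independently, because sort composition could explain them.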